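A neurobiologist would naturally assume that a harmful protein leaves broken fibres and missing cells. But in young adult worms carrying APOE4, a human Alzheimer's risk variant, egg laying fails while the neurons responsible generally remain intact. What accompanies the failure is a crooked axon, which develops in adulthood for unknown reasons.

Gene engineers have a similar blind spot. They may check RNA-cutting Cas13d enzymes for stray damage by looking for fragments of ribosomal RNA. One enzyme produces none, yet disrupts far more genes than a rival that sometimes does, possibly because the two favour different RNAs.

No mechanism links these cases. In each, a familiar sign has become the definition of a process that can happen without it.

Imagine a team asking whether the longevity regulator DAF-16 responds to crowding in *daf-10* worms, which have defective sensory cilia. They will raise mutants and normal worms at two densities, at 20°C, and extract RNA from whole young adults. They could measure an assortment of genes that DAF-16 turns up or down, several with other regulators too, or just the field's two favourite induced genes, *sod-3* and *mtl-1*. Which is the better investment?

Choosing the favourites would again let a familiar sign define the process. Like dead neurons and ribosomal fragments, they are informative when they appear and much less so when they don't. The team could declare DAF-16 idle in animals whose long life largely depends on it.

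Under ordinary culture conditions, that is just how these young adults look. Neither favourite rises, and the DAF-16-like pattern consists mostly of repressed genes falling two- to fivefold. No one knows why, and the effect of crowding remains to be seen. The team should take the assortment, including the repressed genes *dod-24* and *dod-17*, and score upward and downward targets separately in at least three independent cultures with matched bacteria. Shared control can then be untangled by breeding. They should repeat the comparison in worms lacking DAF-16, and in worms lacking a second regulator, DAF-12, crediting DAF-16 only with changes that become significantly smaller in its absence.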